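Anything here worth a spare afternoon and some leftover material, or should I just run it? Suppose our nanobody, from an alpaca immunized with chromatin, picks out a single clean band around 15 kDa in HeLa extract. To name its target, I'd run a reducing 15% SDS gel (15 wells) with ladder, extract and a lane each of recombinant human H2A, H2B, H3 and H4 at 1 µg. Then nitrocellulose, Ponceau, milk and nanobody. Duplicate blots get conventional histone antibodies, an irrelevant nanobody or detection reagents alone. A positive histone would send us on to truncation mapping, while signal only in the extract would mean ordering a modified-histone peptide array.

A clean band near 15 kDa fits a core histone, and 1 µg of each recombinant protein should be ample. Ponceau will reveal failed transfer, the conventional antibodies will confirm the proteins, and the irrelevant nanobody and reagent-only blots cover nonspecific binding. A positive single-histone lane would therefore be reasonably easy to interpret.

The weaker branch is signal only in the extract. Does that have to mean a modification? The extract differs from the recombinant lanes in another way, because it contains the histones together. The alpaca saw chromatin, where H2A is folded with H2B and H3 with H4, and nanobodies often recognize folded surfaces. This one could need a histone pair.

Wouldn't SDS exclude that? It separates the partners during electrophoresis, but H2A and H2B run very close together, and proteins can partly refold as SDS is removed during transfer and blocking. Where their bands overlap, they could rebuild a dimer epitope on the membrane. That would give one clean band in the extract and nothing in any individual histone lane. H3 and H4 separate more widely, making the equivalent explanation less likely for them.

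This is only a possibility, but none of the planned controls distinguishes it from modification dependence, and it would send you to a peptide array that cannot display the epitope. Testing it takes one spare well and proteins you already have.

Use the leftovers to add a lane containing H2A and H2B together, 1 µg each, on the nanobody blot and its controls, and otherwise run as planned. If an individual histone is positive, proceed to truncation mapping. If the mixture is positive while the separate proteins are blank, treat the H2A–H2B dimer as the likely target and skip the array. If only the extract reacts, the array becomes a reasonable next step, although a histone variant or another small chromatin protein would remain possible.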